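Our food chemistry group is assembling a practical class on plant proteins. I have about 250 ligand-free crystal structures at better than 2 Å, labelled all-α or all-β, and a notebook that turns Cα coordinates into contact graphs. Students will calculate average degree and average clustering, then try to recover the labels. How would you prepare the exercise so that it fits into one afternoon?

Most people would start with the customary 8 Å contact distance, find two merged clouds, and decide that averages fail because they ignore how far apart residues lie in sequence. That would teach the wrong lesson, because the same averages work near 5.5 Å. The likely reason is that helices keep their triangles at that distance while sheets lose most of theirs.

Make distance the variable that students explore. Precompute graphs, with backbone neighbours included, every 0.1 Å from 5 to 6 Å and every 0.5 Å onward to 8.5 Å. For each graph, students take twice the links per residue as average degree. For clustering, they find the fraction of each residue's neighbour pairs that are linked, then average it.

Have them fit a two-predictor logistic regression per distance, pick the winner on training families, and score both classes on untouched families. Ask where separation begins and ends. They should expect it below about 6 Å, with clustering nearly vanishing at 5.0 Å. Give everyone the full collection, since small subsets can conceal overlap.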